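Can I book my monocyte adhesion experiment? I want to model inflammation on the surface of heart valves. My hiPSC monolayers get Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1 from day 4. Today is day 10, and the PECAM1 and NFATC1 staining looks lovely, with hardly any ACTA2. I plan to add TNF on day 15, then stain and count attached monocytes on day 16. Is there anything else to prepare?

Start a batch specified with VEGF alone. Cells made your way can look excellent today and lose their endothelial markers within a week, probably because BMP4 and TGFβ1 encourage mesenchymal transition. Scant ACTA2 now does not exclude that, and you could end up counting monocytes on a largely mesenchymal layer.

Keep your progenitor steps. On day 4, seed 100,000 cells/cm² on Matrigel in E6 plus 100 ng/mL VEGF-165, including 10 µM Y27632 for the first day. Feed on alternate days without BMP4, TGFβ1 or FGF2, and maintain the full VEGF dose through day 16 in both TNF and vehicle wells. Most cells should be endothelial by day 10, which you can confirm by flow cytometry.

Before ordering monocytes, compare unstimulated day-16 wells with day-10 wells. You want persistent cobblestones, PECAM1 and nuclear NFATC1, with no marked increase in COL1A1, POSTN, CDH2 or TWIST1. Trust your existing recipe only if it passes too.

Do run that pilot, since labs get mixed results and the evidence covers few conditions. These cells are also less mature than adult valve endothelium.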